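How can a measurement double when the thing of interest hasn't increased? On protein blots, phosphorylated AKT is commonly divided by total AKT. Prolonged treatment with certain inhibitors can deplete that total, and losing half is enough to double the result. Any quotient can be inflated by a treatment that erodes its divisor.

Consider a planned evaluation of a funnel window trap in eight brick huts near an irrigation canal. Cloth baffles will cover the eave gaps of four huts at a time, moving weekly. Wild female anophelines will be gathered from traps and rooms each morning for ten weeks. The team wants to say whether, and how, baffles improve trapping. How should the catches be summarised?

Expressing capture as a share would put a quantity open to treatment in the divisor, where a decrease reads as success. The trap catch stands where phosphorylated AKT did, and the hut's whole catch replaces total AKT. Should baffles impede arrival and leave the room emptier, the share could suggest that blocked escapees had entered the trap when none had.

Baffles can add roughly twenty points to the share without adding to the catch. Since other sites give mixed results, check locally before explaining any percentage. Present trap, room and combined counts per hut-night, each with a baffled-to-open ratio and confidence interval adjusted for hut, sleeper and date. Where trap counts increase and the combined count holds or grows, offer diversion as plausible. Where trap counts are similar or lower and room counts fall, state that the share rose because fewer mosquitoes were found in the room, and describe restricted entry as possible but unmeasured.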